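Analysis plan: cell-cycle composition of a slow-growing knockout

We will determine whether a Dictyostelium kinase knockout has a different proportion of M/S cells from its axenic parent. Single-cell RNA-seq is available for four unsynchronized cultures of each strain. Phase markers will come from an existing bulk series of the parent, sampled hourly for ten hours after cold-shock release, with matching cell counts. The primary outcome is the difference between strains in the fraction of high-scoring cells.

Such series arise when chilled cells are rewarmed, divide together within 2–3 hours, and divide again more loosely near 8 hours. The first round shows little of the normal M/S program and ends as growth transcripts peak. That program appears mainly ahead of the second round. Markers anchored on the first division could therefore make a shortage of M/S cells look like an excess.

We will select genes that peak at 5–7 hours and are significantly elevated over 3 hours, leaving out 0–2 hours. Because these timings are not well established, we will first test each peak-hour gene set for hypergeometric overlap with markers of the parent's cytokinesis and translation clusters, against jointly measured genes, and adjust the windows accordingly. A list dominated by ribosomal genes will be rejected.

The signature and score threshold will be fixed before strains are compared, with cultures as replicates. The outcome will be described as late G2 plus M/S. Stalled cells can also score high, so any difference will be checked with a PCNA reporter before being attributed to active division.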